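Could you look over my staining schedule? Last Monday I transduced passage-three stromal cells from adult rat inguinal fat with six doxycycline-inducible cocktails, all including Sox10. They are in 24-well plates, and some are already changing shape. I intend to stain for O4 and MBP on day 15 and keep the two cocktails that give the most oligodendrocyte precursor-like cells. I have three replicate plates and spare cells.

Fat-derived stromal cells given only Sox10 become O4-positive and proliferate without completing conversion, so O4 could make all six cocktails look successful. Your untreated cells will also contain some MBP, as well as MOG, CNPase and O1. Order an antibody to myelin-associated glycoprotein (MAG), which they lack and which turns on surprisingly early in this system.

1. Use your spare cells to start vector-only and Sox10-only controls, matching their culture age at fixation.
2. Cancel day 15. Shape changes come quickly, but converted cells need three to four weeks.
3. Continue doxycycline in serum-free medium with EGF, bFGF and PDGF-AA. Fix one plate at week four and another at week six, using 4% paraformaldehyde for ten minutes.
4. Stain MAG and nuclei, set the cutoff on vector-only wells, and scan entire wells.
5. Express MAG-positive cells with small bodies and branches as a percentage of intact nuclei. Pick the two cocktails furthest above Sox10 alone, noting colony counts.

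Only one laboratory's work supports this, so check that your controls stay largely MAG-negative. Test both winners for periaxin and myelin protein zero, because Schwann cells also make MAG.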